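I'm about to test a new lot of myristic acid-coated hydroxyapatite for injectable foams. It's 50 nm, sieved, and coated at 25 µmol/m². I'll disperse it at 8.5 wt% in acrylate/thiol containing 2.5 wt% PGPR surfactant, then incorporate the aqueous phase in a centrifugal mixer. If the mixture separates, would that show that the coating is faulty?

You'd be judging a surface after exposing it to another surface-active ingredient. Anything that adsorbs before a particle reaches an interface may change whether it stays there.

Premixed PGPR can prevent these particles from giving a stable emulsion, probably by altering their wettability. Centrifugal mixing can also fail with particles, however well it suits surfactant alone. Either could make you condemn a good lot, so separation alone would not show that the coating is faulty.

Disperse the particles without PGPR. Shake in two thirds of the water, a third at a time, in 25-second bursts. Then add PGPR diluted in an equal mass of the recipe's thiol, and shake in the remainder. Don't leave PGPR until afterwards, or the pores may stay closed. Labs disagree on how reliably timing matters, so try all three orders with this lot, checking both stability and pore windows under the electron microscope.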